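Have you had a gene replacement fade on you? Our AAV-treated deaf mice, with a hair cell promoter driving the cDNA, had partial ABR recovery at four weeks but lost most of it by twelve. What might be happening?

Fading rescue is common in cochlear gene therapy. My best bet is that the hair cells are still degenerating because correction was too late or incomplete, though the gene matters. I'd consider these causes in order.

1. Too few cells were rescued, or they were already damaged. Treat at P0 to P2 if you aren't already, and use a capsid that reaches outer hair cells well, such as AAV9-PHP.B or Anc80L65. About 1 µL delivering 10^10 vector genomes is a reasonable starting point.

2. Expression is too weak or declines. AAV genomes generally persist in these nondividing cells, but promoter fragments can change activity with maturation. If yours is the standard Myo7a promoter, it follows an isoform that favors inner hair cells and may leave basal outer hair cells uncorrected from the start. Its pattern in AAV varies, so check by staining. Compare another promoter, such as Myo15 or CBA, and confirm that your cDNA encodes the right isoform.

3. Overexpression is toxic. Suspect this if the brightest cells disappear or higher doses fade faster. Try threefold and tenfold less vector, or a weaker promoter.

4. The gene is also needed elsewhere. If supporting cells, stria or neurons normally express it, you may need broader targeting.

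The quickest way to distinguish these is to compare whole mounts at four and twelve weeks, staining for the transgene product, MYO7A, phalloidin and CtBP2 in each turn. Loss of mainly negative cells suggests inadequate coverage, while surviving cells losing signal suggests declining expression. Positive cells with deteriorating bundles suggest late treatment, the wrong level or the wrong isoform.

Before collecting the remaining mice, record DPOAEs and check for middle ear fluid. If emissions faded along with the ABR, look at outer hair cells. If they persist, look at inner hair cells and synapses.

Next time, include injected and uninjected wild-type littermates and test every two weeks. They will expose toxicity and background hearing loss, which can begin at high frequencies by three months in C57BL/6J. If better dosing and timing still fail, an inducible genetic rescue can establish whether lasting recovery is achievable.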